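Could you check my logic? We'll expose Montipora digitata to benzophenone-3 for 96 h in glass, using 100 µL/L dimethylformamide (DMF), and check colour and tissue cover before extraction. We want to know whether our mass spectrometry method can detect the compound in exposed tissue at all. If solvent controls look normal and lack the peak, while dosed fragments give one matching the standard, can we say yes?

Normal-looking controls can mislead, because an indicator that needs an additional step misses anything falling short of it. A microbial actin can polymerise without a light-scattering signal, probably because scattering needs bundles as well. Similarly, DMF at your dose can make this coral eject digestive filaments while its colour and tissue stay intact.

But that causes an error only when the conclusion relies on the coral being unstressed. Yours relies on a chemical peak. The fragments may well eject filaments, but doing so can't create benzophenone-3, and your controls would show that neither solvent nor tissue supplies the signal. Keep the DMF and run it as planned. With that result, report that the method detects the compound in exposed tissue.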